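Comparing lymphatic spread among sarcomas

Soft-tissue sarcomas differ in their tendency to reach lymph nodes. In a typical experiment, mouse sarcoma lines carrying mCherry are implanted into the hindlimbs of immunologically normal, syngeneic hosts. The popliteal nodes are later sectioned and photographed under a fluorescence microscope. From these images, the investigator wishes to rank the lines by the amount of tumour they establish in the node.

Most investigators first total the red area and subtract CD45-positive leukocytes. This leaves follicular dendritic cells in the count, since they are CD45-negative and can retain drained reporter without any metastasis. Different lines may consequently look alike.

Instead, sample at equivalent primary sizes. Delineate follicles with IgD, identify their networks with CD21/35, and omit fluorescence tracking those networks. Measure only whole, nucleated cells filled with reporter.

Such retention has been described for tdTomato in one mammary model. For mCherry sarcomas, check by examining nodes draining a labelled line that seldom spreads.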